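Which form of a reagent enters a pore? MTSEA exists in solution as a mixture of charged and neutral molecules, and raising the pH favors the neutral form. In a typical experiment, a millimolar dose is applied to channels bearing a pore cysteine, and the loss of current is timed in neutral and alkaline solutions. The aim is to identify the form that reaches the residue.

Vary total concentration too, using perhaps 2 and 0.1 mM at each pH. Millimolar modification can approach a maximum rate, apparently set by slow conformational exposure. Losing nine-tenths of the active form may then only halve the rate, and extra thiolate need not accelerate it.

Calculate the charged fraction as 1/(1 + 10^(pH − 8.5)). Plot the time constant against each form's inverse concentration with a free intercept, and favor the form that orders all conditions along one rising line. Evidence for saturation is narrow, so check the intercept at every site.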